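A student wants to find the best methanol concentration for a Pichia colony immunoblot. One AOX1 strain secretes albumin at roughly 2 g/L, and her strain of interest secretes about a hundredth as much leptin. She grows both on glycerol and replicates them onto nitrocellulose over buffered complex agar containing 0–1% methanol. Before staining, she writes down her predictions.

1. What should she predict for albumin without methanol?

It may match the 1% patch, probably because partial derepression supplies enough protein to saturate staining. Evidence is scant, so she should check with that plate isolated from vapor.

2. What should her negative control be?

She needs an empty-vector strain processed identically, since withholding methanol does not guarantee a blank.

3. Which strain should determine the dose?

The leptin strain should, because weak secretion leaves room for a visible rise. She should sample closely around 0.05–0.2% and choose a dose giving clear staining.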